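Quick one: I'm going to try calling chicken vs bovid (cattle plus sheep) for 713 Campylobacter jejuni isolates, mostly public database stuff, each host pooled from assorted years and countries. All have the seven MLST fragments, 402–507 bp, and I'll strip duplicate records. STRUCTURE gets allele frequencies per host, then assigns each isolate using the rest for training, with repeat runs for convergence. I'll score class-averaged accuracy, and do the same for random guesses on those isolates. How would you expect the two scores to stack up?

From the bacterium's side, life is spent dividing in a gut and occasionally taking up DNA from neighbouring Campylobacter. Because it mostly passes between animals of one kind, lineages and alleles accumulate unevenly between chickens and ruminants. Swabbing, transport, culture and freezing stress it, but leave its seven housekeeping sequences essentially untouched, so that history survives to be measured.

Its genotype also reflects where and when it lived, which could mimic a host signal. To explain most of the accuracy, however, the hosts would need to come from largely separate countries or periods, with differences rivalling those between hosts. Here both pools are mixed, and the major host-associated lineages are widespread and persist for many years. Modest inflation is possible, but is unlikely to account for the gap.

A recent arrival from another host still carries its old alleles, and generalists such as the ST-21 and ST-45 complexes move readily between hosts. These will cause many of the errors, while specialists remain recognisable.

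STRUCTURE should therefore clearly beat guessing, with class-averaged accuracy of roughly 75 to 80% as an estimate. Random guesses should score 50%, give or take a few points, whatever the class imbalance.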